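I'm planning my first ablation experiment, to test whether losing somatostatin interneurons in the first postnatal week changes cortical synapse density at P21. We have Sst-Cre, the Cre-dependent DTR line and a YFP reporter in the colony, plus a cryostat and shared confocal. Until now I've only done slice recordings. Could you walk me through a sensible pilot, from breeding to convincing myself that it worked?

I'd start with a small dose-finding pilot, injecting toxin directly into one cortical area. Systemic toxin would also reach Sst-Cre cells in the gut, pancreas, hypothalamus and brainstem, and sick pups would make synapse counts uninterpretable.

Cross Sst-Cre heterozygotes to mice homozygous for both DTR and YFP. If both alleles sit at Rosa26, as is usual, that parent can't be made, so cross Sst-Cre/+; YFP/YFP mice to DTR homozygotes instead. Half the pups will be ablatable and half will be Cre-negative toxin controls. While breeding, arrange animal and toxin approvals, practice with dye, and map YFP at your injection age. Check that your interneurons are labeled, and treat any other labeled cells as possible targets, even if they are faint or look negative in older mice, since killing takes little receptor.

At P2 or P3, under anesthesia, inject about 100 nL into somatosensory cortex, 0.3 to 0.5 mm deep, through a glass pipette. Your patching skills will help here. Local doses need titrating, so try 0.01, 0.1 and 1 ng of freshly diluted toxin as an exploratory range, with three pups per genotype per dose across several litters, plus Cre-positive vehicle controls. Include fluorescent beads to find the site later, and weigh pups daily.

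Perfuse at P7 or P8 with 4% paraformaldehyde, cryoprotect in 30% sucrose and cut 30 µm sections. Count YFP cells at increasing distances from the beads, and confirm with Sst in situ hybridization, since the peptide can stain weakly this early. If other cells were labeled at dosing, count them with their own marker and run a daily cell death series for a week at your chosen dose, since one time point can miss a brief wave. I'd be convinced by roughly 70% local Sst cell loss with normal growth, intact layering and no damage in Cre-negative pups. If loss is too patchy, use two or three sites. Cre-dependent caspase AAV is the fallback if toxin spreads too far, but may act too slowly for your window.

Take the lowest effective dose to P21. Stain VGLUT1 with Homer1 and VGAT with gephyrin, and count apposed puncta blind at fixed confocal settings, starting with about six mice per group and treating each mouse as one replicate. Add Iba1 to check for lingering inflammation, and remember that some inhibitory loss will simply be the dead cells' own terminals.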